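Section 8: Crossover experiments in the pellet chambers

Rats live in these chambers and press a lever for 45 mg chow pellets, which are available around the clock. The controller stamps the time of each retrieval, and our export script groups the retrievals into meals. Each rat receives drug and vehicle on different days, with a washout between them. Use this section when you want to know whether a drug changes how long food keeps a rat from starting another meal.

Regress each intermeal interval on estimated gut fullness at the preceding meal's end. Minutes per pellet is misleading even within one rat, because it overlooks food already in the gut and treats baseline waiting as an effect of the meal.

1. Multiply pellet counts by 0.045 to obtain grams.
2. Begin at zero after a long pause before dosing, so that earlier eating counts.
3. At each meal, compute x = max(0, √x_previous − k × gap/2)² + grams, where gap is the preceding pause. This carries leftovers forward under square-root emptying.
4. Use one k for both treatments so their fullness scales match. If x₀ grams clear in time T, k = 2√x₀/T. Otherwise, choose the k that best predicts held-out vehicle intervals.
5. Fit `interval ~ fullness * treatment + (1 | rat)`, because each rat supplies few meals. Analyse light and dark separately, since phase can outweigh the drug.
6. Compare slopes and predicted intervals at equal fullness, repeating at 0.5k and 1.5k because fullness is only modelled. Slower emptying can mimic greater sensitivity, so measure it before claiming either.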